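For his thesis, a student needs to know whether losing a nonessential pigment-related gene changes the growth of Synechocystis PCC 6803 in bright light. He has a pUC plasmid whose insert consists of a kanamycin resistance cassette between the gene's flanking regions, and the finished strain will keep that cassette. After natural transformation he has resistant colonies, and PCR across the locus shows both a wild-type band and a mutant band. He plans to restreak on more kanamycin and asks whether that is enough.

Question 1. Why are there two bands, and when would that call for redesigning a construct?

Synechocystis carries roughly twenty chromosome copies, and recombination initially changes only one or a few. Young transformants are therefore usually mixed. In markerless editing with inducible Cas9, persistent wild-type copies can mean that induction supplies too little nuclease, often because expression was minimized to stop leak from killing transformants. The remedy there is Ptrc with its 5′ untranslated region, the constant region and riboswitch B, followed by curing with nickel-inducible, LVA-tagged MazF.

Question 2. Does this student have that problem?

He does not. His insert contains only homology arms and a resistance cassette that will stay in the strain. There is no Cas9 to leak or to fall short. Kanamycin favors cells that inherit more mutant copies, so segregation proceeds as they divide. The pUC backbone does not replicate in Synechocystis and needs no curing system. His plan is the right one.

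Question 3. How should he finish the job?

1. He should pick at least three independent transformants and streak them on BG-11 with kanamycin under moderate or low light.
2. He should restreak single colonies while raising the antibiotic in steps, for example from 10 to 25 to 50 µg/mL, allowing a week or two each time.
3. He should repeat the PCR across the locus and add a reaction with primers inside the deleted region, using wild-type DNA and water as controls.
4. He should continue until the wild-type products are undetectable, then sequence both junctions.
5. He should grow the clones for several passages without kanamycin and check that the wild-type band does not return.
6. He should freeze stocks and compare the clones with their parent in bright light, using the same antibiotic-free medium and starting density. Restoring the gene will test whether its loss caused any difference.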